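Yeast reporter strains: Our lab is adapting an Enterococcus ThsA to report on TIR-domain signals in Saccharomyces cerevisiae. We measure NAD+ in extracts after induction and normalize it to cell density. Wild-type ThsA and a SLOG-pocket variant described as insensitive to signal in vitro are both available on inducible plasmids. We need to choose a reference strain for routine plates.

Treat the pocket variant as a possible gain-of-function allele until you have tested it in yeast. The SLOG domain appears to hold the NADase off, and pocket changes can activate Bacillus cereus ThsA in leaves. That evidence covers one enzyme in one plant, so neither it nor behavior in vitro settles your case.

1. Induce the variant and wild type without any producer. This is the decisive comparison, because it reveals changes in resting activity.
2. Include empty vector, catalytically dead ThsA and a constitutive NADase, which define undisturbed and depleted NAD+ levels.
3. Sample a time course and run immunoblots, because leaf timings may not transfer and extra protein can mimic extra activity. At comparable abundance, less NAD+ than wild type indicates autoactivity.
4. Add active and dead producers at doses that are harmless alone. A simply signal-blind variant has no raised baseline and ignores a producer that stimulates wild type. Reduce induction if NAD+ nears the detection limit, which would conceal a response.
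5. Put catalytically dead ThsA on routine plates to control for NADase activity, and wild type with dead producer to control for signal dependence.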